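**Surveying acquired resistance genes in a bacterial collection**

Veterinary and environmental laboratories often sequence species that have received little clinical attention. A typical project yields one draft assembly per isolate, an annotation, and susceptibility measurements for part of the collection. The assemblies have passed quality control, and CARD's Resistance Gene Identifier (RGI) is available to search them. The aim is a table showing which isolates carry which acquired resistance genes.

The most important decision is to look at the hits that RGI normally withholds. Its default output contains Perfect matches and Strict matches, which pass a gene-specific bitscore cutoff. That cutoff can leave so little room for variation that a complete, 99%-identical floR in florfenicol-resistant Flavobacterium psychrophilum is classed as Loose and never displayed. Better assemblies cannot correct this.

1. Run `rgi main` with `--include_loose` on every assembly, including any already analysed. Do not rely on `--include_nudge`, which promotes Loose hits of at least 95% identity regardless of length.
2. Filter every category by identity and length, since even Strict hits can have low identity. For protein homolog models, start with at least 80% identity and 80–120% of reference length. Confirm that the alignment spans most of the reference.
3. Sort by identity. Expect many distant matches, and check that your threshold lies in a gap between these and the close ones. Examine intermediate hits and any whose `Best_Hit_Bitscore` is just under `Pass_Bitscore`.
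4. Search all assemblies with ResFinder, retaining imperfect matches.
5. Score intact genes supported by both programs as present, and align disputed sequences directly. Neighbouring mobility genes and unusual GC content support acquisition.
6. Compare the calls with susceptibility data. Where resistance remains unexplained, search the annotation and accessory genes, listing candidates separately. Point mutations, such as those in gyrA, require their own analysis.

Report negatives as "not detected", with versions and thresholds. The suggested thresholds are unvalidated, and the evidence is too narrow to show how often genes are missed. Cutoffs and defaults also change between releases, so test the pipeline on a known carrier of the variant if one is available. Finally, a sequence match does not establish function. The floR gene can occur without resistance, and resistance can occur without floR.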